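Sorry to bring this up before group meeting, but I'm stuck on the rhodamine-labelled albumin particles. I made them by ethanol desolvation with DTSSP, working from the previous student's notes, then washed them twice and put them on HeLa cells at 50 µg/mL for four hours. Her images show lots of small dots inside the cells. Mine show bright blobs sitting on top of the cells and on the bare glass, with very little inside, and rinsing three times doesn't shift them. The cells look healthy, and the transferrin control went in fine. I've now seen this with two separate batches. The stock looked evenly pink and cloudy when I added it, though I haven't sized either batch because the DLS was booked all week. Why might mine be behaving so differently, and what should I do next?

Your particles have most likely aggregated, and the clumps are settling and sticking. Blobs on bare glass point to the suspension, and the good transferrin uptake says the cells are fine. An evenly cloudy stock can still be full of micron-sized clumps.

My first suspect is the washing, because hard-pelleted albumin particles often don't redisperse, and notes rarely capture that technique. Next is aggregation on meeting the medium, especially if it is serum-free. Third is that they formed too large, through extra salt, a pH too near albumin's pI of about 5, heavier rhodamine labelling, or DTSSP added before desolvation finished. Early DTSSP can enlarge particles as its dose rises, probably by linking clusters while they form.

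You can separate these today without DLS. Put your stock, diluted in water, on a coverslip, alongside the same dose incubated in your medium at 37 °C without cells. Look immediately and after one to four hours. Good particles appear as fine, jiggling dots, whereas aggregates are bright and sink. Clumps only in medium implicate the medium. If the stock has them too, make a small batch and look before crosslinking, after crosslinking and after each wash.

If washing is responsible, use the gentlest spin that collects them, resuspend in a small volume, and bath-sonicate for a few minutes in cool water, or dialyse instead. For trouble in the medium, predisperse them in 0.1 to 1% BSA and dilute just before dosing, matching her serum conditions. If they form too large, use salt-free albumin at pH 8 to 9, mix in unlabelled albumin, and add freshly dissolved DTSSP only after the ethanol. You can also pellet and redisperse them in amine-free buffer before crosslinking, but check recovery, since unfixed albumin particles may redissolve.

You may rescue the current batches by sonicating, spinning at about 500 g for five minutes and keeping the supernatant. Recheck its concentration by fluorescence, and get a DLS reading before repeating the cells, aiming for her size and a PDI below about 0.2. Ask her how she resuspended, too, if you can, and when and how much DTSSP she added. This is well worth raising at group meeting, especially with those coverslip images.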